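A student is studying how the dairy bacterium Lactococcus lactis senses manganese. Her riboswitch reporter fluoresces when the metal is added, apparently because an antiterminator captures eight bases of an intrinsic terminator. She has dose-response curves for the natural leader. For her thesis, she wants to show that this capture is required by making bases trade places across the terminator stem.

Question 1: Why shouldn't she simply trade all eight pairs?

Answer: The switch could stick on. A hairpin can retain its pairing, GC content, and U-tract yet terminate poorly after about four trades beside the loop. She should accumulate trades singly, working separately from both ends of the shared stretch. The useful range may be only two or three, although evidence that this generalizes is thin.

Question 2: How does she find her own usable range?

Answer: She gives every variant, and the natural leader, a companion reporter lacking the aptamer and the antiterminator's upstream strand. Its readthrough is (F − B)/(C − B), with F the companion's fluorescence, B the cells' background, and C a matched terminator-free reporter's signal. Usable variants resemble wild type, judged against replicate variation and the switch's dynamic range.

Question 3: What would the full switches then tell her?

Answer: Darkness with and without added manganese, plus a normal companion, supports her model, especially if the smallest such variants from both ends agree. Brightness with a leaky companion indicates terminator damage. Brightness with a normal companion suggests an unintended fold involving upstream RNA.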